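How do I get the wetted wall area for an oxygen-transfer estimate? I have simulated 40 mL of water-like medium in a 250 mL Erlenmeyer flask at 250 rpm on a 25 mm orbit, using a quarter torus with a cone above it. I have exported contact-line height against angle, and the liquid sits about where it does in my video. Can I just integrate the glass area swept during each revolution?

Fix the wall before integrating. Your two shapes meet at a kink, which at these settings can lower the crest and tail by up to about 15 mm, so you would underestimate the swept area even though the position looks right.

With corner radius r, maximum radius R and cone angle α from vertical, continue the arc to 90° + α. Attach the cone at height r(1 + sin α) and radius R − r(1 − cos α), then rerun. Changing contact angle is no substitute. Integrate once the crest is within about 3 mm of your video's.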